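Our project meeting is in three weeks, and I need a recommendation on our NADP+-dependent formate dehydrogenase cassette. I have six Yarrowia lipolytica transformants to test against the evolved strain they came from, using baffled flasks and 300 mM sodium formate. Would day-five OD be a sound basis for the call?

Yes, provided you grow each strain two ways: with 10 mg/L of the antioxidant butylated hydroxytoluene and with matching solvent. Expect a misleading tie in the solvent flasks. With protection, this enzyme brings evolved Yarrowia to about double the density, while the starting strain doesn't respond. NADPH's role in the stress remains unproven, and different groups see it raise or lower reactive oxygen species, so track those in these strains and their successors. If winning requires the antioxidant, recommend keeping the cassette and pairing it with overexpressed SOD3 or GSR1.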